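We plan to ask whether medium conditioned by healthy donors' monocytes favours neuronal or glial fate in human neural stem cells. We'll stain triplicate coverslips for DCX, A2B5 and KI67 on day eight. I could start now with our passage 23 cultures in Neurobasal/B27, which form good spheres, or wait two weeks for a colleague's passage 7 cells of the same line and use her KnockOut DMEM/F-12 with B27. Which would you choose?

Comparing two outcomes assumes that your system is free to show both. Yet the conditions and duration of culture can blunt responses unequally, so that an apparent preference of the stimulus really belongs to the cells receiving it. If your cultures can raise DCX but not A2B5, you'll call the monocyte signal purely neuronal. If they can raise neither, you'll say that it only slows growth.

Your first option risks both errors. At passages 20–30, the glial increase can vanish while a smaller neuronal increase remains. Neurobasal/B27 can flatten both markers. KI67 still falls in either case, and good spheres don't guarantee responsiveness. The cause is unknown, and the evidence is exploratory, but it justifies a two-week wait.

Take the passage 7 cells and use them before passage 10, in KnockOut DMEM/F-12 with 2% B27. Give 5%, 12.5% and 25% conditioned medium, each paired with identically incubated cell-free medium. Add a Neurobasal/B27 arm from the same cells and batch to learn whether the base matters for your line, and interpret a flat marker only where a known inducer can raise it.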